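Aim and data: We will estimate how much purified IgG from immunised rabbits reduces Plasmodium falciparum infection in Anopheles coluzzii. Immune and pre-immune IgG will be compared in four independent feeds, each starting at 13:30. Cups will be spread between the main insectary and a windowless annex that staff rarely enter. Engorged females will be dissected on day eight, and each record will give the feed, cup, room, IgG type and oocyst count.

Oocyst prevalence and intensity are higher in this mosquito when it is kept dark around the infectious meal, even if feeding time and meal size are alike. Our fixed start and exclusion of unfed females therefore do not ensure comparable groups.

The principal safeguard is identical lighting. All cups will spend three hours in darkness, feed under foil, and remain in opaque containers for about 18 hours before resuming a 12:12 cycle. Each room will house both IgG groups, and enclosure temperature and humidity will be logged.

Because the effect is documented in only one laboratory, each feed will include extra dark and lit control cups in a single incubator, with meal sizes checked in a subsample.

We will fit binomial models to infection status and negative binomial models to counts, zero-inflated if necessary. IgG, room and lighting will be fixed effects, and feed and cup random. Efficacy, 100 × (1 − treated/control), will use only lighting-matched cups. Control prevalence and intensity will be reported against benchmarks of 50% and five oocysts per midgut.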